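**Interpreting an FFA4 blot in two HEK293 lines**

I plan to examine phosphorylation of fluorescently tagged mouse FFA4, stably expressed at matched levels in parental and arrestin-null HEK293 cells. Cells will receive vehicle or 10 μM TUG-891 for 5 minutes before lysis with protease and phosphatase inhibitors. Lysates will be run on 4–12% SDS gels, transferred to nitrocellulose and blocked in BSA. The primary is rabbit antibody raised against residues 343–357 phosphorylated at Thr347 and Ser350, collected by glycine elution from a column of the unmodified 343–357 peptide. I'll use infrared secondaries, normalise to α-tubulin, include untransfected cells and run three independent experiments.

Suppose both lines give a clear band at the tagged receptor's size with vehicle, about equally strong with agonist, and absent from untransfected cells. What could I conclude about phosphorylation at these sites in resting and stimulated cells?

Let's begin with what makes this band light up. We see wherever the primary antibody binds, so we need to know which antibodies survived purification. A rabbit immunised with the phosphopeptide makes some that require the phosphates and others that recognise the surrounding sequence. On a column of unmodified peptide, the phosphate-dependent ones flow through. The glycine eluate contains those that bind without phosphate, so we have kept the wrong fraction for this question.

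Now imagine that Thr347 and Ser350 were never phosphorylated at all. We would still see a band at the tagged receptor's size, equal with vehicle and agonist, equal in the two matched lines, and absent from untransfected cells. That is exactly our result. The untransfected control establishes that we are detecting the receptor, and tubulin checks loading, but neither tests phosphate dependence.

Could the sites instead be fully phosphorylated at rest? We can't exclude that, but an agonist-driven increase is more usual for this kind of receptor, and this antibody would give a flat signal in either case.

So we can conclude nothing about phosphorylation at these sites, whether basal, agonist-induced or arrestin-dependent. The band most likely reports total receptor. We should capture antibody on the phosphopeptide, pass it over the unmodified peptide and keep the flow-through. Before repeating the comparison, we should confirm that its signal disappears after lambda phosphatase treatment and with a T347A/S350A receptor. The present band will probably survive phosphatase treatment.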